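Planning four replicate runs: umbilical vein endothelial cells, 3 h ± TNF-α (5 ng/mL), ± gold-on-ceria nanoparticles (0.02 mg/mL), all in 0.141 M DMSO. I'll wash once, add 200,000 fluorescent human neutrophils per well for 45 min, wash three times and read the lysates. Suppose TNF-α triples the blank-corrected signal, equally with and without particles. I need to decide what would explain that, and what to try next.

I'll start with the solvent: 0.141 M DMSO is about 1% by volume, enough that it might dampen endothelial activation somewhat. But it is in every well, and TNF-α still triples adhesion, leaving plenty of response to inhibit. Could it be doing the particles' antioxidant job already? It outnumbers their roughly 0.1 mM ceria a thousandfold and scavenges hydroxyl radicals well. However, those radicals react with cell constituents within nanoseconds, so sparse particles would intercept few anyway. Ceria's more plausible targets are superoxide and hydrogen peroxide, which DMSO barely touches. I doubt that it hides a large effect.

Next I wonder about a ceiling. If these are 96-well plates, 200,000 neutrophils would cover roughly half the surface, so space shouldn't run out. Neutrophil supply would cap the response at threefold only if about a third already stuck to resting endothelium, which would be high after three washes. An input lysate would check that. The TNF-α dose, roughly 0.1 nM trimer, is probably near the top of its response curve, so slight upstream inhibition could be missed, although strong inhibition should show.

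Timing also limits how far I can generalize. TNF-α activates NF-κB within roughly 15 to 30 minutes, whereas particles generally accumulate in cells over hours. Three hours is enough for E-selectin and some ICAM-1 induction, so this fairly tests simultaneous treatment, but says little about cells already loaded with particles.

I would take the result at face value: TNF-α made the endothelium more adhesive, and the particles at this dose and exposure did not measurably change that. Next I would preload cells overnight with a few particle concentrations and challenge with roughly 0.1 to 5 ng/mL TNF-α, checking uptake and monolayer health and including an NF-κB inhibitor as a positive control. I would keep DMSO matched, lowering it for the longer exposure.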